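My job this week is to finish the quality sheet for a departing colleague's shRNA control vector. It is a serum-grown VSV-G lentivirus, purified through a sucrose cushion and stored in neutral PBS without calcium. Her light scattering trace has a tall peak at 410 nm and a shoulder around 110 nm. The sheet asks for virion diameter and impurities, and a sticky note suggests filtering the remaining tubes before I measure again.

Entering "110 nm virions plus debris" could misclassify much of our vector, and filtering could discard about half its p24. Purification removed the serum proteins that keep these virions apart, so I suspect 410 nm represents self-aggregates.

I'll raise the serum-to-virus ratio by diluting an aliquot tenfold into 10% serum below pH 7.4, with a serum-free dilution and serum blank alongside. Clusters should shrink away only with serum. Because serum scattering could mask them, I'll confirm that this aliquot's signal survives 0.2 µm filtration. Meanwhile, the stock stays unfiltered.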